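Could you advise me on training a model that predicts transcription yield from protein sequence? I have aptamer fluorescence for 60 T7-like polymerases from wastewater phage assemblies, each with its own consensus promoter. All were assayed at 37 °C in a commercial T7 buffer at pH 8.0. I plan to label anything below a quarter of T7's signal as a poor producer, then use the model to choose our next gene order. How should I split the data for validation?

Split by sequence cluster, but first repeat the assay with pH 6.5 included, because your labels may be wrong. Some mined polymerases have a narrow optimum near that value and look about two to six times weaker in T7 buffer. Your model could learn to reject productive enzymes, and validation against the same labels would never reveal it. Testing at 7.0 may recover little of the difference.

Run the panel and T7 in 40 mM MES at pH 6.5 and HEPES at 7.5, checking pH in the complete mixture at 37 °C. Dilute into a shared neutral dye buffer before reading. For anything weak but active, cover pH 6 to 9 in half-unit steps.

Your training target is then each enzyme's highest blank-subtracted signal divided by T7's highest. Check that ranking against purified RNA mass and denaturing gels at the length you need.

Acidic optima are documented for very few enzymes, so let the paired reactions tell you which labels change. Then train, keeping close relatives in the same fold.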